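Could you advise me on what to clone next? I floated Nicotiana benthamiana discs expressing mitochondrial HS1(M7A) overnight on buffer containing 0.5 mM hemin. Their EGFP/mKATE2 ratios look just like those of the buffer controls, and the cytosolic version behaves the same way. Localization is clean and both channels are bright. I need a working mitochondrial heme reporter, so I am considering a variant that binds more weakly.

Hold off on cloning, because you have not shown saturation. A hemin bath without surfactant can leave a functional sensor unmoved, and your flat cytosolic reading fits poor uptake, although that cause is unproven.

Test your existing constructs through the plant's biosynthetic pathway, adding HS1 if available, since it often responds more clearly. Give age-matched discs 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for about 24 hours in the dark. Give others 0, 125, 250 or 500 µM gabaculine for 24 hours.

Calculate summed EGFP over summed mKATE2 per region and compare each construct with its own mock. ALA raises heme and should lower the ratio in mitochondria, cytosol and plastids. Gabaculine should do the reverse. Skip nuclei, which hardly react.

Keep any reporter that moves both ways and has a baseline unrelated to expression. Experience varies among laboratories, so repeat your hemin treatment beside ALA. A response to ALA alone would point to delivery.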